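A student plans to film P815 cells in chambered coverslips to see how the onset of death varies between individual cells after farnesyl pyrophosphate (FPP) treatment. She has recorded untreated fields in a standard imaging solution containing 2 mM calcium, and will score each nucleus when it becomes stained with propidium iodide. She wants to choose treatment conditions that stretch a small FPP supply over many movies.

FPP needs calcium to kill, yet calcium can precipitate it.

1. Why might her imaging solution waste lipid? FPP would meet calcium immediately and could precipitate before reaching the cells.

2. What should she do instead? She should wash the cells into calcium-free saline with dye, apply FPP for 10 minutes, then add CaCl₂ to 2 mM and film.

3. What gain can she expect? She may need severalfold less FPP, perhaps around 10 µg/mL. The role of order is unproven, so she should titrate both orders in saline.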